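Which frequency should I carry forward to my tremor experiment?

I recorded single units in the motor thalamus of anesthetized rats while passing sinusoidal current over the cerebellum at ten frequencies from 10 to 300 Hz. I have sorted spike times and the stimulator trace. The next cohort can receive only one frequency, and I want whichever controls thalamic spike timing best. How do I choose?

Most people would average the phase-locking value across cells and take the top of the curve. That can steer you away from the best frequency. Cerebellar stimulation often makes thalamic cells fire at two phases half a cycle apart, probably because oppositely oriented Purkinje cells take turns responding. Those spikes cancel in the score, and this is commonest where entrainment is strongest.

For every cell at every frequency, plot a histogram of the N spike phases θ and calculate both PLV1 = |mean(exp(iθ))| and PLV2 = |mean(exp(2iθ))|. Doubling brings opposite peaks together. Count a response when the larger value exceeds a conservative 4.2/√N, and call it bimodal if PLV2 is the larger.

Choose the frequency from the fraction of responders and both tuning curves. Keep the curves separate, because PLV2 penalizes broad peaks more. A dip in PLV1 where PLV2 rises may mark your best setting.

Before committing, vary the cutoff and compare spike waveforms across phases, since artifacts can imitate two peaks. Recheck the tuning if the next cohort is awake, as it may differ.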